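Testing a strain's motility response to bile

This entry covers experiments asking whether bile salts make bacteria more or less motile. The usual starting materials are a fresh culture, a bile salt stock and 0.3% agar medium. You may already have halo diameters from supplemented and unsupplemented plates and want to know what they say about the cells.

1. Record existing differences as spreading only. Bile salts may soften the gel even at 0.1%, enlarging halos by an unknown amount.
2. Prepare mid-log broth cultures with and without bile, so that exposure happens away from the agar.
3. Wash gently and inoculate identical bile-free plates, so that both groups meet equal resistance.
4. Work promptly and measure early, because the response may wear off. Matching halos cannot rule it out.
5. Compare swimming speeds by microscopy in the original broths. Trust this most, because exposure continues and no gel is involved.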